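When Arabidopsis bZIP60 splicing is measured by RT-PCR with flanking primers and fluorescence capillary electrophoresis, a faint peak appears at the spliced position even without splicing. Genomic DNA and IRE1 double mutants both give it. Counting the whole peak overestimates low-level splicing and can make untreated plants seem to have IRE1 activity when none is detectable above background.

Because genomic DNA gives the peak, neither splicing nor reverse transcription is needed to produce it. One possible explanation is that the double hairpin at the splice site generates it during PCR. Trace contamination or another product migrating at that position could also be responsible. Whether it occurs with other primers, protocols, species or IRE1 substrates is not established, but the controls below are cheap, so include them there too.

An ordinary gel or uncorrected trace is still enough to show strong induction by DTT or tunicamycin against a mock control. A sample with no peak also needs no correction, provided the positive control works.

For faint signals, amplify replicates of fresh genomic DNA, matched to your samples' unspliced template input, and a no-template reaction. Use the same PCR conditions and capillary run as for the samples. If available, add IRE1 double mutant cDNA, which also controls for reverse transcription. If the no-template reaction has the peak, clean up and repeat. If it is clean and the genomic DNA signal is stable, subtract that signal. Subtraction assumes that genomic DNA and cDNA give equal background, so the mutant should correct to about zero.

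Expect the abundant unspliced form to saturate, which distorts a percentage, so report one only if template dilutions show that both peaks are linear. Otherwise, one option is to report copies from a standard curve. Reverse transcribe and amplify 1 to 1,000 copies of in vitro transcribed spliced RNA like the samples, and use the linear range. Spliced copies per microgram equal N × D / m − B, where N is the interpolated copy number, D is the cDNA dilution factor, m is micrograms of input RNA, and B is the genomic DNA background on the same scale. Whether excess unspliced template biases this count is not established.

Set a detection threshold from the genomic DNA replicates, such as three standard deviations above their mean, and report any uncorrected signal below it as "not detected above background." Call a faint peak splicing only when it clears the genomic DNA background from the same run.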